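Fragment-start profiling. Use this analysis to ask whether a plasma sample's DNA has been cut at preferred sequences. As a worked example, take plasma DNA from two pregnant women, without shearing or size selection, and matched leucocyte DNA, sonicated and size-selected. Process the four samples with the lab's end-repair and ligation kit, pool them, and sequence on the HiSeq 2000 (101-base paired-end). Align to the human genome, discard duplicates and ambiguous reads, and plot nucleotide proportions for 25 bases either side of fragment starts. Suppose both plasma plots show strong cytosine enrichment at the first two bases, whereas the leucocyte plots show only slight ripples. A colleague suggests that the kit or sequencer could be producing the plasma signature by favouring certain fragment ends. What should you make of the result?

The result indicates that the plasma DNA was cut at preferred sequences before library preparation, leaving fragments that tend to begin with cytosines.

The colleague is right that ligation and sequencing can favour some ends, but the leucocyte libraries show how much that matters here. Sonication breaks DNA with little sequence preference, so it offers the kit a broad mixture of ends. Those fragments came from the same women and went through the same kit, pooled run and alignment filters. Any step that strongly favoured cytosine starts would have enriched them in these libraries too, yet only slight ripples appear.

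The leucocyte DNA was also size-selected, but that sorts by length and would not erase a preference confined to two terminal bases. End repair fills in or trims 3′ ends while preserving the 5′ ends, so the read starts still mark the original breaks.

Report a cytosine-rich end signature in both plasma samples, consistent with sequence-selective nuclease cleavage.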